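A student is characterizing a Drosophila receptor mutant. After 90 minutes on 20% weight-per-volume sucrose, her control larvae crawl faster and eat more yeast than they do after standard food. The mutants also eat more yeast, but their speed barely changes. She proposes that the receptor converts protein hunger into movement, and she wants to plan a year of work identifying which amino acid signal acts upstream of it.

**Question 1. Do her observations justify searching for an amino acid signal?**

They do not yet justify it. Molarity equals grams per liter divided by molar mass, so her solution is 200/342, or 0.58 M, which draws water from larvae. This exposure approximately doubles water intake, and crawling settles to near fed levels after 15 minutes on water, without any protein. Extra yeast feeding therefore does not identify the cause of the speed. Her mutant might respond poorly to thirst.

**Question 2. Which experiment matters most for her decision?**

She should restore water alone. For each genotype, she compares fed larvae, larvae left on sucrose, and larvae moved from sucrose to water for 15 minutes. She tests movement and yeast feeding separately, since rescuing one says nothing certain about the other. Rinses must be quick and equal, because soaking could erase the effect. If water slows the control strain to its fed speed, the response missing from the mutant probably concerns water balance. Any leftover difference may be nutritional.

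**Question 3. What completes the design, and what can she claim?**

She should compare equal periods on food, sucrose and water-soaked paper, measuring drinking as well as yeast intake. In normal larvae, both deprivations increase speed and yeast feeding, but only sucrose increases drinking. Thirst does not explain the wet-starved group's speed, which should recover with 15 minutes of refeeding.

Complete food containing 20% sucrose should leave yeast intake normal, tying that appetite to missing protein. Sucralose at similar osmolarity should increase movement, but this is only supportive because it also starves larvae. Exposures should stay short, as deaths begin beyond five hours on the sucrose.

Until then, she should report yeast appetite separately and say that her design cannot distinguish thirst from protein hunger as causes of speed. Even afterward, dehydration is inferred, and contributions from hunger or raised hemolymph glucose remain possible.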